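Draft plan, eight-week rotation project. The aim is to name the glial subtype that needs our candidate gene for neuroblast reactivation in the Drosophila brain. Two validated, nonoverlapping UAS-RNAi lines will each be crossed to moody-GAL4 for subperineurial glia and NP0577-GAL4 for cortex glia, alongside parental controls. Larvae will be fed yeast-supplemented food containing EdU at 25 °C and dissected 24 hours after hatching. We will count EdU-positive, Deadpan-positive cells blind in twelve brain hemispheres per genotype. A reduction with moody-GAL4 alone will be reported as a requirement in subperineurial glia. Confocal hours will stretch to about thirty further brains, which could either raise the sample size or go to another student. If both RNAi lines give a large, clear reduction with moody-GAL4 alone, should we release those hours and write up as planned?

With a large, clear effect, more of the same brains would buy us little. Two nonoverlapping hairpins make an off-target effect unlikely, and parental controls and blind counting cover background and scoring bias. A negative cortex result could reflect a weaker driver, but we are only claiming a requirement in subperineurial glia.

Would our results look any different if the gene were needed in some other cell that moody-GAL4 happens to reach? Both hairpins would still reduce the count, the parents would still be normal, and the cortex cross could still be negative. Our whole set of results would be the same, so the subtype's name comes entirely from the label on the stock.

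That tells us the claim is untested, though it cannot tell us that the label is misleading. That takes an experiment, and the little evidence so far indicates that, in the brain at 24 hours, this driver is active in a large share of neuropil glia as well as most subperineurial glia. Both are therefore candidates, and expression alone cannot choose between them.

We should keep the hours and see what our own stock labels. We will cross moody-GAL4 to UAS-histone-RFP, match the food, temperature and age, and image about ten brains stained for Repo. We will assign each glial nucleus to a subtype by position before scoring its reporter signal, and calculate the fraction labelled in each class. Then we can release the remaining time and write that the gene is required in moody-GAL4-expressing cells, listing the subtypes we find and leaving open which of them needs it.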